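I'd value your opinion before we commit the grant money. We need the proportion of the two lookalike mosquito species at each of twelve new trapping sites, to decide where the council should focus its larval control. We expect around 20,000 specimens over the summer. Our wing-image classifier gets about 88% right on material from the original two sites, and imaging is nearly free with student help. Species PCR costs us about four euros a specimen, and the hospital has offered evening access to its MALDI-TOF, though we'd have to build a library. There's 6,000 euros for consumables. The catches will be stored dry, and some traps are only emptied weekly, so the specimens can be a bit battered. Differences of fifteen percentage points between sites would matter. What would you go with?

I'd image everything and run PCR on a random 100 specimens per site, using those results to correct each site's classifier estimate. That costs 4,800 euros, leaving 1,200 for a pilot, repeats and close calls.

Neither method is enough alone. The classifier's 88% may not hold for battered wings at new sites, and even if it does, it shrinks a true 15-point gap to about 11. PCR on 100 gives a 95% margin of about ten points per site. Combined, they should give about seven, and roughly 80 to 90% power for a 15-point difference between two given sites, provided accuracy holds.

- Pilot about 100 specimens from the first catches, including weekly traps, to check classifier accuracy and PCR success.
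- Draw the PCR sample across traps and dates in proportion to catch, including damaged specimens, since the species may differ in season and in how well they survive handling.
- At each site, take the classifier's overall proportion and add the difference between the PCR and classifier proportions in the tested subset. Treat specimens with unreadable wings as a separate group, estimated by PCR and weighted by their share of the catch.
- Dry catches promptly over silica gel, use a leg for PCR, and keep each tested specimen linked to its image. Those pairs will also let you retrain for next year.

If pilot accuracy falls below about 80%, imaging adds much less. I'd then rely mainly on PCR, starting with 60 per site and spending the rest where the council's decision is still uncertain.

I'd skip MALDI-TOF this summer. It is cheap per specimen, but the library needs PCR-confirmed material, and a week in a trap can degrade the spectra. It becomes attractive for a multi-year programme with fresh or frozen catches.

Give the council the target species' catch per trap-night as well as its proportion, because 30% of a huge catch can matter more than 80% of a small one.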